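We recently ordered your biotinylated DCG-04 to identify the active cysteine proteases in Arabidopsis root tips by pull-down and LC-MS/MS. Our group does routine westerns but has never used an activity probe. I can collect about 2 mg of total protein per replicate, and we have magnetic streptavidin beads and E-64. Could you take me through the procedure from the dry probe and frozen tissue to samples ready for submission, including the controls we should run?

You'll label a native extract, remove free probe, then capture under denaturing conditions. Dissolve the probe to 1 mM in dry DMSO and store aliquots at −20 °C. Plan three or four biological replicates, each split into probe, E-64 plus probe, and DMSO-only samples of about 0.6 mg.

Grind the tissue in liquid nitrogen and extract in cold 50 mM sodium acetate, pH 6, with 2 mM fresh DTT. Leave out protease inhibitors, which can block your targets. Spin at 16,000 g for 10 minutes and adjust to 1 mg/ml. Pretreat the competition sample with 50 µM E-64 for 30 minutes, then label with 2 µM probe for three hours at room temperature, matching DMSO throughout.

Pilot this on 20 to 30 µg first and blot with streptavidin-HRP, blocking in BSA because milk contains biotin. Expect E-64-sensitive bands around 25 to 40 kDa. If they're weak on a clean background, try 5 µM probe. If they're buried in probe-dependent bands that resist E-64, try converting the probe's ethyl ester to the free acid, which can be more selective in extracts. Incubate it at 100 µM in 10 mM NaOH and 10% DMSO for one hour just before use, and check beside untreated probe that you keep the competed bands.

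For the full samples, precipitate with methanol and chloroform, since free probe competes for the beads. Redissolve in PBS with 1% SDS, heat briefly, dilute to 0.2% SDS and spin. Rotate with 50 µl of washed bead slurry for an hour, saving input and unbound aliquots to check capture. Wash three times each with 0.2% SDS, 4 M urea and 50 mM ammonium bicarbonate, moving to a fresh low-binding tube for the last wash.

Ask your facility whether they accept washed beads. Otherwise, reduce with 5 mM DTT, alkylate with 15 mM iodoacetamide in the dark (30 minutes each), exchange into fresh bicarbonate and digest overnight with 0.5 µg trypsin at 37 °C. Acidify the supernatant, desalt on C18 and dry. Boiling the beads in sample buffer and submitting gel slices is better if you need to match identities to bands.

Real hits, probably including RD21A, will be enriched over both controls. Endogenously biotinylated carboxylases should appear in all three.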